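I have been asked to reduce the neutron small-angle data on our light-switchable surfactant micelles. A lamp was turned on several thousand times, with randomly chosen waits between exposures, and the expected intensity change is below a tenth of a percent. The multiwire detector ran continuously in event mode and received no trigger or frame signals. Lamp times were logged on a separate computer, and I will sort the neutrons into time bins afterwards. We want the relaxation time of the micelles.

With a change this small, I should ask whether the detector could supply a cycle of its own. That happens when the acquisition steps through frames in time with the stimulus. Pixel responses can then vary with frame number, and the variation in bright spots beside the beamstop can spread along the wires into low Q. Removing the cycle mean leaves all of that in place, so I would need the time-dependent part of an identically framed blank.

Here, though, the detector never knew when a cycle began. My bins will exist only in software, and the random waits prevent any periodic rhythm in the readout from staying in step with the lamp. Such a rhythm will average away as cycles accumulate. There is no frame-locked response to remove, and subtracting a cycled blank for that purpose would only add counting noise.

I will go ahead as usual. I will bin events by time since the lamp came on, divide by each bin's accumulated exposure, average radially and subtract the mean over bins. Then I will fit the relaxation.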